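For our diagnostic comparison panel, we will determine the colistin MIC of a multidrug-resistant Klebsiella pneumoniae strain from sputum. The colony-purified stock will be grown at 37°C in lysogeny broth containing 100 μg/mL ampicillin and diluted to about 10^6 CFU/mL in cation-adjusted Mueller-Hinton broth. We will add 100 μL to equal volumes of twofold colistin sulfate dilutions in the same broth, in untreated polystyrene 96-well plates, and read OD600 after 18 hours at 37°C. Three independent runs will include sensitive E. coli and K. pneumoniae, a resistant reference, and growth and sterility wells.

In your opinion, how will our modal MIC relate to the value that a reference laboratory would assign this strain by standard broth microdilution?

The comparison depends on where your method differs from the reference method. Cation-adjusted Mueller-Hinton broth, colistin sulfate, untreated polystyrene without surfactant and a final inoculum of about 5 × 10^5 CFU/mL all match, and your incubation is essentially standard.

Colistin does adsorb to polystyrene, especially at low concentrations, but the reference laboratory incurs that loss too. The cancellation is slightly imperfect because your wells hold 200 μL instead of the usual 100 μL, giving roughly 15 to 20% less wetted plastic per unit volume. Shifting the MIC consistently by a full step would take something near a twofold change in free drug, so this should at most tip a borderline well.

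The ampicillin preculture is another difference, and your controls would not necessarily reveal an effect peculiar to this strain. However, K. pneumoniae is intrinsically ampicillin resistant through its beta-lactamase, and an overnight culture is diluted more than a thousandfold. Carryover would be roughly 0.1 μg/mL or less even without hydrolysis. There is little reason to expect either synergy or selection for colistin resistance.

A mixed stock could let a resistant minority set the endpoint, but colony purification makes a second strain unlikely. Resistant variants can still arise within a pure strain and cause occasional skipped wells. A reference laboratory using the same inoculum density faces those too, and your twofold larger cell number per well is unlikely to move the mode. Repeat any run with multiple skipped wells.

I expect your modal MIC to match the reference value or fall within one twofold dilution, with no meaningful systematic bias. Report the final colistin concentrations after the 1:1 addition, and set the blank-corrected OD600 cutoff to correspond to no visible growth.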